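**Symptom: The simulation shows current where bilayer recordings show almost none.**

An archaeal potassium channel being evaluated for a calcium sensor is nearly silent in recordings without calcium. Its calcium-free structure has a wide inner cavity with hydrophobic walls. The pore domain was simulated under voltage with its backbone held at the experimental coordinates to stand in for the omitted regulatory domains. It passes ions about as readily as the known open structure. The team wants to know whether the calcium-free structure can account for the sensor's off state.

Such currents arise when water fills a cavity during setup and restraints then keep its walls apart. Dewetting can require the inner helices to move slightly closer and rotate hydrophobic side chains into the pore. With that motion blocked, even a closed channel can offer ions a continuous water path. Mobile side chains do not cure this. The main remedy is to release the backbone before measuring anything.

Apply these steps to the calcium-free and open structures alike.

1. Minimize and hydrate for approximately 50 ns, restraining the backbone at 1000 kJ/mol/nm².
2. Switch off all position restraints on the protein. Simulate for no less than 200 ns at zero voltage, and keep going until the cavity water count, Cα distances between facing helices, pore-lining side-chain orientations and hinge hydrogen bonds are stable.
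3. Launch five to ten unrestrained replicas, each near 1 µs, with 1 M KCl and 300 mV. Use E = V/Lz, with Lz the box height. Obtain I = Ne/t from N net crossings in time t, with e the elementary charge.
4. Verify that the tetramer survives and that any tightening is limited, reproducible and missing from the open control.
5. Look for lipids between subunits, since they can dry an open cavity or collapse a closed one. If they intrude, report it and place dummy atoms in the cavity that weakly repel lipid tail carbons alone. Water and current should match unmodified replicas without intrusion.
6. Confirm similar hydration at 150 mV and 0.15 M salt. To quantify the effect of relaxation, you can also repeat production with the inner helices restrained.

Classify the relaxed pore as non-conducting when hydration and current are both much lower than the control's. It may still hold roughly half of bulk water density or more. Describe the experimental and relaxed conformations separately. Drying offers a plausible off state without proving it, and it could be an intermediate on the way to closure at the filter or a bundle crossing.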